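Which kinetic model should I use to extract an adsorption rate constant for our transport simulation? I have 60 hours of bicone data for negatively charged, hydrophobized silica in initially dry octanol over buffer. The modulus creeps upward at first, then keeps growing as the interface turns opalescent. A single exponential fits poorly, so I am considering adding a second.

Postpone fitting, because your constant may describe sedimentation. Water entering octanol can aggregate silica, which sinks and raises the modulus without adsorbing. Presaturation may worsen this.

The evidence is indirect, so check it yourself. Follow haze and supernatant concentration for 60 hours in dry, partly wet and saturated oil, and dry oil over buffer, matching your cell's material and depth. Separately, compare pendant drop tension with a particle-free blank at several pH values. Fit only data preceding appreciable deposition, and call the result adsorption only with independent support, such as lowered tension with impurities excluded.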